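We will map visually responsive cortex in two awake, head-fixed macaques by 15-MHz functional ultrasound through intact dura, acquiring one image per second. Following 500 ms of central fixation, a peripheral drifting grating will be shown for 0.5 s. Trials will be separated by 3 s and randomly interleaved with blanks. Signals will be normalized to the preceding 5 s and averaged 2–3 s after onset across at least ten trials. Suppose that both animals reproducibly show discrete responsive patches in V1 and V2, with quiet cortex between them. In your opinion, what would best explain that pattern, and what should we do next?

Much of functional ultrasound was developed in rodents, using long stimuli and a smooth cortex, so it is worth asking what carries over to your preparation. The method needs sound to reach the tissue and local activity to produce a measurable blood volume change. At 15 MHz through dura, you should reach roughly a centimetre or more, and macaque visual cortex has robust neurovascular coupling.

Your half-second stimulus could in principle be too brief, leaving only the strongest regions visible. However, the vascular response outlasts its trigger, and a brief grating ordinarily produces a response peaking within a few seconds, about where you sample. Weak margins may be missed, but reproducible patches in both animals show that the drive is adequate. Your short spacing also puts earlier responses into the baseline, which can reduce amplitude, but random interleaving gives blanks the same history on average, so the stimulus-minus-blank comparison largely handles it.

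The quiet stretches could also be acoustically shadowed. That would require a marked local loss of signal, which you would see in the baseline vascular image. Normally visible vessels there would dispose of that explanation. Gaps are expected anyway, because a localized grating drives only a small part of each visual area, and macaque cortex is folded, so one plane can cross the same representation more than once.

The best explanation is retinotopy: the patches are the separate V1 and V2 representations of your grating's position, and the intervening cortex represents other parts of the visual field. Next, keep the protocol and vary eccentricity and polar angle systematically. The patches should shift in an orderly way, recruiting previously quiet cortex, and converge on the V1/V2 border as the stimulus approaches the vertical meridian. Register those preferred-position maps to the vascular anatomy.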